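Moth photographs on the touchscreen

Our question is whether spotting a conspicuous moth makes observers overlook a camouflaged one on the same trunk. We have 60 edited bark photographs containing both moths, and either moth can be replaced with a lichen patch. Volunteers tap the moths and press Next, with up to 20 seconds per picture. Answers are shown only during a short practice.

1. Tell volunteers, "A trunk may have no moths, one moth or two." This is the crucial choice. Anyone assured of a moth keeps looking until one appears, which lifts lone-moth scores without helping them find pairs. The calculated deficit can grow severalfold, although that size rests on little evidence.

2. Keep Next available from the start, mix in bare trunks, and remove guarantees from the spoken briefing. Brief practice is unlikely to correct expectations, and afterwards an overlooked moth just looks like bare bark.

3. Make both lone-moth edits of every photograph and place the three versions in different blocks, so backgrounds are matched.

4. Try the task on a few volunteers, scoring timeouts as 20 seconds. Lone-moth misses should take roughly as long as hits. Misses piling up at the deadline, especially alongside stray taps, call for another look at the briefing and screen.

5. Multiply each observer's lone conspicuous and lone camouflaged hit rates, then subtract the proportion of pairs fully found. This gives the shortfall from independent detection.

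6. Report all three rates with the exact briefing, so readers can recognise a baseline shift.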